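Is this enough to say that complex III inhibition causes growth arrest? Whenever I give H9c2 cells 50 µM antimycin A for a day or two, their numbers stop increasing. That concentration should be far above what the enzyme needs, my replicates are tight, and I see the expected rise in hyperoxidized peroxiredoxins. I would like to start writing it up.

Best answer: Not until it holds across lots. Antimycin is a fermentation product, and saturating its target does not exclude other activities. One lot may arrest H9c2 cells while others give equal hyperoxidation and near-normal growth. Tight replicates cannot reveal that.

Get about three lots from two or more suppliers and test them side by side with vehicle in every replicate. Count nuclei, measure oxygen consumption, and present each lot individually. Make your claim only if arrest accompanies blocked respiration with all of them. How often lots disagree is unknown, so check yours directly.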